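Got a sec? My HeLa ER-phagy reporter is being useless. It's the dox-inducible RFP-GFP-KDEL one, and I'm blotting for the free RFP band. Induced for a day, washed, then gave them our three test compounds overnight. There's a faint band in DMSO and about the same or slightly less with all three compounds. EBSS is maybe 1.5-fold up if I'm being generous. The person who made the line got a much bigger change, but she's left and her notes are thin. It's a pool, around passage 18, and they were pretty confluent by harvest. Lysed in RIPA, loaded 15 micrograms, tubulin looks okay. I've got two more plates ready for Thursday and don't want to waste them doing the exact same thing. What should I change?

I'd change the density first and spend Thursday getting EBSS working, since you can't judge the compounds with a 1.5-fold window. These are the suspects, likeliest first:

- Crowding can raise basal autophagy and blunt the response. Split the plates now if needed, aiming for 60 to 70% at harvest, and feed controls fresh medium when treatment starts.
- Starvation may be incomplete or mistimed. Rinse twice before adding EBSS, and keep dox out during treatment.
- The pool may have lost expression. Check fluorescence after induction, and if it's patchy, thaw an earlier vial or sort for moderate expressers.

Assuming they're multiwell plates, use one for fed cells, EBSS for 8 and 16 hours, 250 nM Torin 1 for 16 hours, and 8 hours of EBSS with 100 nM bafilomycin A1, which should block the increase. Passage the other for testing compounds once you have a clear response.

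Load 25 to 30 µg on a 12% gel and quantify free RFP over total RFP from unsaturated exposures. Heat at 70 °C for 10 minutes, since boiling can fragment RFP.

Look at the live cells before lysing, too. Plenty of red-only puncta with little free RFP points to the blot. If Torin works but EBSS doesn't, fix the starvation. If neither produces puncta, go back to early stocks.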